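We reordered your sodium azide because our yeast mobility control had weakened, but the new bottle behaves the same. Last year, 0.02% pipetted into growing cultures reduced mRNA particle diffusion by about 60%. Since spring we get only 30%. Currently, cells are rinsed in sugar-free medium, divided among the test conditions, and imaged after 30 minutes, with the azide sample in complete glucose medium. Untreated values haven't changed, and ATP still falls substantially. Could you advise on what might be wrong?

The likeliest cause is the sugar-free rinse, which can roughly halve azide's effect on mRNA particle diffusion even though ATP still falls. To recover last year's response, go back to adding azide directly to the growing culture.

Direct addition acidifies the cytosol more strongly, and strong acidification can shrink cells and slow particles with little ATP loss. That probably explains the gap, although the link is unproven and why rinsing protects cells is unknown. Even a few minutes without glucose also halts translation initiation and collapses polysomes, so the drug acts on a different starting state. Untreated cells recover once glucose returns, which fits your unchanged values.

The second possibility is the move into fresh medium. Growing yeast acidify their medium, and azide enters more readily at low pH, so it may now be less potent or acidify the cytoplasm less. Fresh medium also supplies more glucose for fermentation, which azide doesn't block. A substantial ATP fall doesn't exclude either effect.

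To distinguish these, split one log-phase culture three ways. Leave one portion unwashed, rinse one in complete glucose medium, and rinse one in sugar-free medium, resuspending both rinsed portions in fresh glucose medium. Image each with and without 0.02% azide at 30 minutes, and measure the pH of the old and fresh media. If you can, also measure cytosolic pH with calibrated pHluorin.

If only the sugar-free rinse gives 30%, split your cultures before washing and rinse only the starvation samples that way. If both rinsed portions respond weakly, use the culture's own medium or match its pH before adding azide. Never acidify azide solutions, as they release toxic hydrazoic acid. If even the unwashed cells give 30%, compare medium lots, culture density, temperature and tracking settings with last year's, and restreak from the frozen stock.

The larger response doesn't establish ATP-driven motion. If your aim is to mimic starvation's ATP drop, the rinsed protocol is the better match. To test acidification separately, titrate potassium sorbate (about 2 to 8 mM in azide-free medium at pH 5.0) to the same cytosolic pH.

Should you need a stronger control that suits the shared rinse, 10 mM azide with 20 mM 2-deoxyglucose in glucose-free medium gives much deeper energy depletion, though it will need its own baseline. Keep to one protocol, and don't pool azide results from the two. Any other conditions run since spring also had that brief starvation, so take care when pooling them with older data.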